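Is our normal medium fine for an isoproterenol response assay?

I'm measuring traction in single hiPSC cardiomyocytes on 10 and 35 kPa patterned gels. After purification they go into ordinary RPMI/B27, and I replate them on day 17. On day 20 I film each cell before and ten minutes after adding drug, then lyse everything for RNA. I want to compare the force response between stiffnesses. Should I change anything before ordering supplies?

Your cells are lysed on day 20, so ordinary RPMI/B27 is fine. Going back to glucose becomes a concern when people track single cells onward to day 30 or 40. Over that stretch, glucose-fed cells tend to lose force and die earlier, especially at 35 kPa, and staying in lactate purification medium is the better starting choice. Both of your recordings fall in one session before that period.

Go ahead as planned. Give both stiffnesses the same medium and feeding times, and remove any replating additives after 24 hours. Record at 1 Hz before and after dosing, with vehicle controls on each gel type. Watch for cells escaping the pacing, because both isoproterenol and stiff gels encourage faster beating. Divide each cell's post-drug force by its pre-drug force, then compare geometric means of those ratios across several differentiations. You don't need spare cells to cover weeks of losses.

Reports on these media are mixed, so check on a trial gel that your line holds a steady force through a vehicle-only session.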